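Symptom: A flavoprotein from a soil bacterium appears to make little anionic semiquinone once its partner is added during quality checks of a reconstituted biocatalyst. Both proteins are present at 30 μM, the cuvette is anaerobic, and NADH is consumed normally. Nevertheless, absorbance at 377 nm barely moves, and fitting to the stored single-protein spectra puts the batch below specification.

Possible cause: Complex formation may lower absorbance per radical, so the stored spectra can hide even an improved yield.

Check: Combine dithionite-generated semiquinone with the partner anaerobically, adding no further reductant. Look for absorbance below the dilution-corrected sum of the components. Confirm that the partner stays oxidized and that electron paramagnetic resonance (EPR) shows no radical loss.

Remedy: Freeze equivalent reaction endpoints containing and lacking the partner. Compare their nonsaturated EPR double integrals with spin standards, allowing for resting signals. Judge the batch and the partner's contribution from those concentrations.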